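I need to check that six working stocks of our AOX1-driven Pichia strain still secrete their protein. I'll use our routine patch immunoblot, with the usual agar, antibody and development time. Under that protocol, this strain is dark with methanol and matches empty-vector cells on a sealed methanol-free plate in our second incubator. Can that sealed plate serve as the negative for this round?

I'll use the sealed methanol-free plate as planned. The time to distrust it is when a strong secretor hasn't been checked, since an albumin-secreting MutS strain over buffered complex agar can stain fully without added methanol. But my strain is no darker than empty-vector cells on an isolated plate under this very protocol, and that is exactly what qualifies the control. I'll keep the plate in the second incubator, develop the induced and uninduced membranes together, and pass the stocks that stain clearly on induction.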